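This method is for choosing a small molecule to represent RNA's terminal 2′,3′-diol when screening aminoacyl thioesters in near-neutral water. A nucleoside 5′-monophosphate looks like the natural choice, but it greatly understates reactivity. With alanine ethyl thioester at pH 6.5, 5′-mono-, di- and triphosphates all give much less ester than plain nucleosides. Phosphodiesters escape this penalty: 3′,5′-cyclic AMP reacts comparably to nucleosides, and RNA's terminal diol also reacts well. The nucleoside's free 5′-hydroxyl is barely acylated.

The extra charge of a monoester or polyphosphate probably slows ester formation by raising the diol's pKa.

Use the plain, unprotected nucleoside. Combine 20 mM nucleoside (2 mM for guanosine) with 200 mM thioester in 0.5–1 M MES at pH 6.5 and room temperature. Keep the thioester's amine free, because N-acylation blocks the reaction. Measure the esters by NMR after 18–24 hours, expecting about 20–25% from adenosine or cytidine with alanine ethyl thioester.

Results differ between labs, so check the model in your first run. Treat 20 mM adenosine, 20 mM 5′-AMP and a short RNA duplex (as below) separately with your thioester at a verified pH of 6.5, and compare ester yields and sites. If adenosine differs markedly from the duplex or reacts appreciably at its 5′-hydroxyl, screen on duplex RNA instead.

Retest hits on a short duplex, since single-stranded RNA is also extensively acylated at internal 2′-hydroxyls. Incubate 0.5 µM labelled strand and 0.6 µM complement with 200 mM thioester in 500 mM KCl and 200–400 mM MES at pH 6.5 for 16 hours. Confirm the site with a 3′-phosphate-ended control, which gives very little product. One way to analyse the reaction is to add 30 equivalents of competitor strand for 5–10 minutes, quench, and run a denaturing gel in pH 5.2 acetate buffer pre-cooled to 1 °C.

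Nucleoside reactivity carries over to short duplexes for several amino acids and all four terminal bases, although a template overhang raises terminal acylation by up to about half relative to a nicked duplex. With other thioesters, other pH values, magnesium or ice, repeat the three-way comparison. For full-length tRNA, test the target itself before committing to a large screen.

A 5′-phosphate is the right substrate when the free nucleotide is what you want to acylate. For RNA's 3′ end, default to the plain nucleoside, run the check alongside it, and confirm hits on a duplex.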